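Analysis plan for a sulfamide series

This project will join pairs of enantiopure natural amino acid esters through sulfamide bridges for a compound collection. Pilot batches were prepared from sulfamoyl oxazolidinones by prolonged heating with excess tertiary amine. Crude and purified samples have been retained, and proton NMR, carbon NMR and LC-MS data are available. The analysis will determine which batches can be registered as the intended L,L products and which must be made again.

Accepting a correct mass and dismissing extra peaks as trace impurities would pass diastereomer mixtures, which hot base can produce. We will therefore search crude and purified spectra for paired α, β and carbonyl signals, allowing for comparable intensities. Ratios will come from resolved proton signals, verified by spiking with an L,D reference.

Mixed batches will be remade by preparing the sulfamoyl chloride with sulfuryl chloride and no base, adding the partner and then triethylamine on ice, and stirring for 30 minutes at room temperature. Because supporting evidence covers few substrates, replacements will undergo identical checks.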